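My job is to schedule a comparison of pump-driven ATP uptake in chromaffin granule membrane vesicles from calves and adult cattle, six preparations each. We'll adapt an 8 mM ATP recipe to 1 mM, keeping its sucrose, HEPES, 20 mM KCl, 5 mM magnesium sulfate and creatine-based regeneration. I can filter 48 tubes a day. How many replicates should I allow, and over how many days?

Replication depends on signal size, and I'd be estimating that from a recipe whose background stays put while the substrate drops eightfold. Whatever is present in excess can drag on a process, however innocent its purpose. Yeast growers find that buffer added just to keep cultures neutral can hold up growth, and nobody knows why.

My candidates are the anions. In these vesicles the chloride optimum tracks ATP, also unexplained, and at 1 mM ATP it's near 5 mM. I'd be at four times that. Sulfate halves uptake at about 3 mM, so it would cost me more still. A real age difference could sink into the pump-independent background, and I'd spend days replicating a suppressed signal.

So day one goes to the medium. I'll switch to 5 mM magnesium acetate and keep out phosphate and phosphoenolpyruvate, which also inhibit. For one preparation of each age, I'll run 0, 2, 5, 10, 20 and 50 mM chloride, balanced with acetate, in duplicate, with and without bafilomycin. That's 48 tubes. A quick voltage reading won't do instead, since potential mostly survives chloride that abolishes uptake. Then I'll set replicates and days from the signal and scatter near the peak.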